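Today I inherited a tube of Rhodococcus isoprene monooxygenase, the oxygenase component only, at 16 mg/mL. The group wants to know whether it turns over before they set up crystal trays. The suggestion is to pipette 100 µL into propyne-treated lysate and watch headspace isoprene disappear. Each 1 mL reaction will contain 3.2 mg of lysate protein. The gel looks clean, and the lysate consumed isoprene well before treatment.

Let me check that volume first. It delivers 1.6 mg, or 0.5 mg per mg of lysate protein, and active enzyme can already look dead at half that ratio. The likely reason is that extra oxygenase soaks up the lysate's scarce coupling protein, leaving few complete complexes. A flat trace would tell me nothing.

My target is a tenth of the lysate protein mass, which is 0.32 mg, or 20 µL. Since that guideline rests on little evidence and batches may differ, I'll try 5, 10, 20 and 40 µL at the same final volume. I'll also put 40 µL into mock-treated lysate to see whether it slows a working system, and run each lysate alone, plus a buffer blank.

After starting with NADH at 30 °C, I'll sample every 3 minutes for 15 minutes. Apparent specific activity is (rate with oxygenase − propyne-treated background) / mg added, taken only from the proportional range.

Should every trace stay flat, I'll dilute further or supply equimolar ferredoxin and coupling protein. Checks on iron and the γ subunit come after that.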